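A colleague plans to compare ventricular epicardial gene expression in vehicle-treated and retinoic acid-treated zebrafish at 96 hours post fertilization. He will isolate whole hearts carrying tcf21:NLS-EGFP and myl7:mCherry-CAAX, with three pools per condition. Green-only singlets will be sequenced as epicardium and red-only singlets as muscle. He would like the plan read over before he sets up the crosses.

The epicardial gate needs another look, because it excludes some of the cells he wants to compare. With these reporters at this age, part of the ventricular epicardium is dimly mCherry-positive. His libraries would represent the ventricle incompletely and would probably be weighted towards the outflow tract, whose epicardium is no substitute.

Before sorting, he should take confocal stacks of intact hearts from both conditions and record where epicardial cells show red. The overlap has only been described qualitatively, so these will also be his guide to its extent. He should then set gates on non-fluorescent and single-reporter hearts and examine mCherry across all live EGFP-positive singlets.

Widening the gate retains the dim cells, though its effect on yield and purity is unsettled. His red-only libraries allow a check for gross contamination: postnb, wt1a and aldh1a2 should favour the epicardial samples, and ttn.2 and myh7 the muscle.

If the stacks show ventricular double positives, I recommend keeping them in both conditions and running that check before testing for treatment effects.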